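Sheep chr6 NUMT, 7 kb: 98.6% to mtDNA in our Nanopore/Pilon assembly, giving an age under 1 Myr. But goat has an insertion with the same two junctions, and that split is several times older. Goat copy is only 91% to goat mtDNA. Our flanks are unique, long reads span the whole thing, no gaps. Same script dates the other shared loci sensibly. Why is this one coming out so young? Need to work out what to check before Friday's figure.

Most likely Pilon overwrote the NUMT using abundant mitochondrial reads. Shared junctions imply insertion before the sheep and goat split, and spanning reads confirm structure, not polished bases.

1. Compare the locus before and after Pilon. A jump from roughly 91% to 98.6%, with edits towards mtDNA, settles it.
2. Build a consensus using only Nanopore reads anchored in nuclear flanks, since long-read polishing can cause the same problem. Redate from that.
3. Check an independent sheep assembly, ideally HiFi, or sequence a flank-anchored PCR product. Consider later gene conversion by mtDNA only if these also give 98.6%.

If it's unresolved by Friday, plot the species split as a minimum age. Check your other young loci too, and include the mitogenome in future polishing.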